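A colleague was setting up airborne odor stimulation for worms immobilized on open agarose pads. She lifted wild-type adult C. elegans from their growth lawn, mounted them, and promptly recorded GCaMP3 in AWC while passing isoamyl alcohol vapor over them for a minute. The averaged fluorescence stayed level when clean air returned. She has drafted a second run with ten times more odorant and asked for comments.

A level average is what I would expect from these animals even with perfect delivery. Recent feeding can abolish the detectable AWC removal response, and extra odorant is unlikely to restore it. Keep the concentration, and hold separate groups on bacteria-free plates for intervals spanning 15 to 120 minutes, timed up to stimulation. Record them alongside freshly picked worms and clean-air controls in one session. This check matters because laboratories disagree about the effect, and your delivery format may behave differently. If deprived animals respond, make the shortest reliable wait part of the protocol.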